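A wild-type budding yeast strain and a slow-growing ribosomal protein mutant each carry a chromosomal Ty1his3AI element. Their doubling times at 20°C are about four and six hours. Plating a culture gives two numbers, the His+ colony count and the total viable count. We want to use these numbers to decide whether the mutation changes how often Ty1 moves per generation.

In a simplified model, each doubling adds a His+ fraction μ and retains a proportion w of the existing fraction:

f(next) = w × f + μ.

Starting from zero, g doublings give f = μ(1 − w^g)/(1 − w). Only as w approaches one does this become the cumulative record μg that one would naively expect.

At 30°C, μ is nearly zero, so regrowth gives f1 = f0 × w^g. The frequency does fall during regrowth, possibly through a fitness cost, so plate without outgrowth.

The parameters need not stay constant as growth slows, and early stationary cultures can yield apparent rates about sixfold lower. Both phase and doublings must therefore match.

Inoculate independent cultures from 30°C starters at 5,000 cells/mL, grow at 20°C, and plate in mid-exponential phase at a measured 10⁷ cells/mL. Then g = log2(2,000) ≈ 11, requiring about 44 and 66 hours plus lag.

Report apparent rates. Because loss may vary between strains, compare w = (f1/f0)^(1/g) in separate regrowths, counting those doublings from colony-forming units.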